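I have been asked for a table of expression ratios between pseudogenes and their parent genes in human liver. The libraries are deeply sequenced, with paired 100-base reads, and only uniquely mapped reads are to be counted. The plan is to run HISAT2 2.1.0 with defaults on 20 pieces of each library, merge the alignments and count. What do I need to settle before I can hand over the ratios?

Each count starts as a fragment that the aligner places at one locus or at several, and my filter discards the second kind. That verdict depends on how I feed HISAT2. Dividing a library makes it call some reads unique that would otherwise have multiple placements. With 20 pieces, I should expect 1–2% more unique reads and up to about a tenth fewer secondary alignments. The alignment rate will hardly move, so my usual quality check would miss this.

I can't assume that the additional reads are correctly placed, or that an undivided run is the truth. Whether my ratios will shift is an open question, so I need to calculate them both ways.

I'll take a typical library and align it once in 20 pieces and twice intact, holding the version, index, options and threads per process fixed. The two intact runs give me the noise. Then I'll compare unique reads, secondary alignments, positions and, above all, the ratios. If the differences are within noise or too small to affect the conclusions, I'll keep the pieces. Otherwise, I'll build the table from intact libraries.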